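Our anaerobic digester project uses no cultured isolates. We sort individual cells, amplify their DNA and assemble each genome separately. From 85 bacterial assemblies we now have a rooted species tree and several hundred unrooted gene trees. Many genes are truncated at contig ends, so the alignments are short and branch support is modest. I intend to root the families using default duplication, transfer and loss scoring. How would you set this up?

Short alignments produce topology errors, which hurt reconciliation more than branch-length rooting. Start with minimal ancestor deviation (MAD) software, which finds the root implying the least departure from clocklike divergence across leaf pairs. Reconcile those rooted trees and count transfers.

Switch to parsimony roots only for families with at most roughly one transfer per twenty leaves. Use loss 1, duplication 2 and transfer 5, which roots better than the default 3. Otherwise retain MAD, watching for large rate differences. Heavy transfer drives parsimony roots toward terminal branches even after tuning.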